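A mouse researcher might reasonably assume that an animal keeping its hindlegs spread for thirty seconds, while held by the tail, shows no sign of nerve disease. Mildly affected mice, however, can begin that way and close their legs minutes later, possibly as fatigue sets in.

A neurophysiologist might similarly trust twenty minutes of drug exposure. In thick, cool slices of spinal cord, one channel blocker needs over an hour, probably partly because it seeps inward slowly, and susceptible neurons meanwhile look resistant. Both researchers have set their clocks by faster cases.

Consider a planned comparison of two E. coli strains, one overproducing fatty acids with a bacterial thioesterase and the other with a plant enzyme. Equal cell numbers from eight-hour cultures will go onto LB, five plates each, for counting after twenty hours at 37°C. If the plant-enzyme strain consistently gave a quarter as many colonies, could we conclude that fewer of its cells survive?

This design also borrows its stopping time from quick responders, and so cannot separate "not yet" from "never". Twenty hours corresponds to the brief suspension or exposure, and a survivor without a visible colony to the neuron still firing. The supposed result would establish only that fewer colonies appear early. Agreement among plates adds no protection, since all share the cutoff, and the apparent loser might be considerably more viable.

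Product-stressed cells can keep yielding new colonies for roughly five days, and closely related strains differ in how long they take. Transfer the counted plates to room temperature, shield them from drying, and tally additions daily for at least five days. Conclude that survival is lower only if the deficit remains after both strains have gone two straight days without a new colony.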